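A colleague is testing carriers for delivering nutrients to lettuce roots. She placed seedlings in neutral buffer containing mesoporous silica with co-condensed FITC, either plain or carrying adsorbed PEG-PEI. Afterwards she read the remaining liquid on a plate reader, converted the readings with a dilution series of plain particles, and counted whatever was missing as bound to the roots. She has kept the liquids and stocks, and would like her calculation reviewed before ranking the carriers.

Dissolve the particles before reading them, and give each carrier its own standards. Dilute each dosing stock in buffer that has bathed untreated roots. Bring standards, blanks and samples to 1 M NaOH, rock them overnight, and measure with excitation near 490 nm and emission near 520 nm. The concentration remaining is (signal − blank)/slope, using that carrier's curve.

Her original calculation assumes that both carriers emit equally per milligram. Adsorbed PEG-PEI can leave this material roughly 5 to 20 times dimmer in neutral buffer, although a positive surface might be expected to brighten fluorescein. Most of the coated dose could thus appear to be on the roots even if none had bound.

That range rests on little evidence, so she should check her stocks at equal silica concentration and one gain, after equivalent washes. She should calculate R = (coated − blank)/(plain − blank) before and after digestion. Movement towards 1 implicates the dye's surroundings, whereas a lasting gap suggests lost dye. The ranking should wait for the digested readings, which count any leaked label too.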